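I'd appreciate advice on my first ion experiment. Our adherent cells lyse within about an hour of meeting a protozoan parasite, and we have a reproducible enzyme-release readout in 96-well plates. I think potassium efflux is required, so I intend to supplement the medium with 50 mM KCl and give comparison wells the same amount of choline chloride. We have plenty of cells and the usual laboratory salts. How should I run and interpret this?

Control salts can be strongly protective in these assays. With amoebae, 50 mM sodium or choline chloride can remove more than half the killing, for reasons that remain unsettled. Once protection nears its ceiling, salts of quite different potency look alike. You therefore need to compare how much of each it takes to protect.

Build the plate around four dilution series. Take KCl, NaCl and choline chloride from 50 mM added down to about 1.5 mM by halving. Start potassium sulfate at 25 mM and dilute likewise, which tests the same potassium with another anion. Include wells without any supplement, duplicate all conditions without parasites, and write down the basal potassium.

Put the parasites in immediately after the salts and collect supernatants about an hour later. Correct each reading using its matching parasite-free wells, discarding any dose that is harmful alone. Express the results as a percentage of killing in unsupplemented medium.

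For each salt, fit killing = B + (100 − B)/(1 + (c/IC50)^h), with c as added cation concentration, B as residual killing at the plateau, h as steepness and IC50 as the midpoint dose. Give the plateaus and confidence intervals. Your key result is each control's IC50 divided by that of KCl. Values convincingly greater than one, together with agreement between the potassium salts, indicate selectivity even if everything protects at the top dose.

For later single-dose work, pick the widest gap between curves. With similar shapes, it lies near the geometric mean of the IC50s for KCl and the most potent control.

The salts bathe both organisms, so follow up with host channel silencing or blocker pretreatment and washout. Establish that potassium loss comes before rupture. A thallium flux assay can reveal whether the controls inhibit channel activation too.

The evidence here is limited to immortalized cells and one parasite. Yours may need more potassium and be unaffected by the controls, so repeat all four series whenever you change cell type.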